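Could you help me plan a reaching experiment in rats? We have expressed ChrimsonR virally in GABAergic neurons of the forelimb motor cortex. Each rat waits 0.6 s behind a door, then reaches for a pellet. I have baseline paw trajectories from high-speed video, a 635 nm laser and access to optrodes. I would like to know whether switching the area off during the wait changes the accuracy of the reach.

Your conclusion depends on the cortex working again when the door opens, so settle the pulse rate first. Spacing pulses by ChrimsonR and GABA-A decay times can give a rate about four times too high, because circuits may recover much more slowly. Leftover inhibition could then spoil the reach directly.

1. Begin with 2 ms pulses at 10 Hz, delivering 2 mW from the patch cable. This comes from limited mouse work and may not hold in rats.
2. Make optrode recordings in awake rats matched to your cohort for expression time. Try 5, 10, 20 and 40 Hz, with roughly 20 repeats of a 4 s baseline, a 0.6 s train and several seconds of darkness.
3. Score suppressed units as one minus the ratio of train to baseline firing. Inspect gaps between pulses, rebound and recovery time.
4. Select the slowest train giving near-total silence and recovery that is brief relative to the reach. If none qualifies, adjust power and pulse width.

Repeat this for additional targets. Even in mice, the superior colliculus calls for about 20 Hz.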